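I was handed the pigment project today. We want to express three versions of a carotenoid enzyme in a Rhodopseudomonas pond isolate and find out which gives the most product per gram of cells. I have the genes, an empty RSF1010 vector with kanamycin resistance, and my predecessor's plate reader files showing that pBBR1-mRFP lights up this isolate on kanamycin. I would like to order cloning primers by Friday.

What do those files actually cover? They concern one origin with one cargo, and I am changing both. In R. palustris CGA009, kanamycin is fine for that red plasmid, yet either lacZ cargo or an RSF1010 origin can push it under one copy per chromosome while the culture keeps growing. If that happened here, I could blame an enzyme for a missing gene.

Gentamicin at 300 µg/mL would be my default in CGA009. That guidance is thin and specific to one strain, so here it is only my leading candidate.

First I will put the untransformed isolate in each drug under production conditions, log the time until growth halts, and give survivors ten days on plain agar. I want a quick stop and no recovery.

Next I will build a real enzyme construct with each marker and harvest total DNA at mid-log. After confirming 90–110% qPCR efficiency, I will divide marker copies by those of a single-copy chromosomal gene. A result below one rules that pairing out. The other two enzymes get checked too. Friday's order needs primers for both markers.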